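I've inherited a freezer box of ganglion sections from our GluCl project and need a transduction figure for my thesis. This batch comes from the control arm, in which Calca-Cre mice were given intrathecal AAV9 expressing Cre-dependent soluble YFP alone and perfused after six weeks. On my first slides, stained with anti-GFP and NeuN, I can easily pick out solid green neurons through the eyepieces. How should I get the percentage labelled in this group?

Carry on with your antibody stain and count from it. Photograph sections from across each ganglion at one exposure, set a cutoff above unlabelled tissue, and express green neurons as a percentage of several hundred NeuN-stained cells per mouse.

Switching to mRNA hybridisation is worthwhile when the fluorophore is joined to a weakly expressed channel and barely rises above background. Your controls make free YFP, which builds up enough to score readily. Just label the figure as belonging to the control vector, since it does not measure expression in the GluCl arm.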